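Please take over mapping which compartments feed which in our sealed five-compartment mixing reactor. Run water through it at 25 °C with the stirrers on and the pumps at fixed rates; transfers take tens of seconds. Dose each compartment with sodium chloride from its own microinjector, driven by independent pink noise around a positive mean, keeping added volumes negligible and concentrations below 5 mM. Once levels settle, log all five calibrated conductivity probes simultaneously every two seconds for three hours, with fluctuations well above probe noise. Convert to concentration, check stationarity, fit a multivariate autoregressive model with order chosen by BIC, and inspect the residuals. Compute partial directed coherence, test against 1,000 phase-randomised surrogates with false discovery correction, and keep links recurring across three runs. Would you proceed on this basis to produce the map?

Each probe responds to all the ions around it and to temperature, so we first need conductivity to stand for salt. Below 5 mM, sodium chloride gives a nearly linear response. Temperature contributes roughly two percent per degree, but we are running at 25 °C, and steady background ions only add an offset. Salt would accumulate in a vessel with no outlet, but here water flows through and we wait for levels to settle.

Now imagine two compartments with no connection. Each trace would wander slowly because its input is pink, and the two might look correlated by chance. However, the injectors are independent, so neither history should improve prediction of the other once the remaining compartments are included. The colour of each input can be absorbed into that compartment's own equation, lengthening the required model without creating new connections. Residual inspection should reveal whether BIC has chosen too few lags.

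Could something else imitate a link? Fluctuating pumps could provide a shared drive, but their rates are fixed, and the injections are too small to alter flow. An unmeasured intermediate could make an indirect route look direct, but we observe all five compartments. Probe noise can have a similar effect, but our fluctuations sit well above it. Simultaneous logging removes artificial leads from staggered readings.

Timing also looks adequate. Two-second sampling is short against transfers lasting tens of seconds, so little salt crosses two links within one sample. Three hours gives 5,400 points per probe and roughly hundreds of transfer times. With stirring and fixed flows, the salt balance is linear, which suits the model, while the surrogates preserve each trace's spectrum when testing for chance links.

I would proceed as planned. I am fairly confident that the recurring links will show which compartments directly feed which, because the physical system fits the method's assumptions unusually well. The remaining risk is mainly that a very weak flow falls below detection, which does not justify changing the design.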